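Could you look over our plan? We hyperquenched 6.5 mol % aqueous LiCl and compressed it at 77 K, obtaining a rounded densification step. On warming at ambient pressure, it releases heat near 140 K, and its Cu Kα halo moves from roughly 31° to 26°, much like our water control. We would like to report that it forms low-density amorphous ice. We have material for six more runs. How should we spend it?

First find out whether the dense glass has its own, lower glass transition. Everything you describe can also come from a solute-dominated glass relaxing as it becomes mobile.

Expose that transition by warming to 175 K at 1.9 GPa, decompressing at 140 K to 0.15 GPa, and quenching. Scan at 30 K/min to just beyond the exotherm, avoiding crystallization. Anneal for 30 minutes near 128 K, cool, and scan again. Treat water and concentrated LiCl likewise.

A first-scan transition near 120 K, followed by a spike and the exotherm, supports polyamorphism. The same large step at 140–142 K in both scans, matching concentrated LiCl, indicates relaxation. Don't judge from the rescan alone, because polyamorphic samples can show that step too.

Spend the remaining material on diffraction every 2 K, looking for coexisting halos or smooth drift. Overlap can imitate drift, so require agreement with calorimetry.

Relaxation is likelier for your preparation, though findings vary between laboratories and your own scans must decide. If they confirm it, write that the glass relaxes continuously toward its ambient-pressure structure.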